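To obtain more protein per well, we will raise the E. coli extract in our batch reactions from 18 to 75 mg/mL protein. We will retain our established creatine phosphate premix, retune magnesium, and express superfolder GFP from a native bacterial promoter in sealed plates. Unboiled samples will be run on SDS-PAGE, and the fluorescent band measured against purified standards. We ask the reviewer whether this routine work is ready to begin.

Review. Concentrated extract autofluoresces strongly, but your gel separates the reporter from that background, so the measurement is sound.

My concern is the word "established". A formulation is tuned for a particular amount of active material, and quadrupling that material may leave the other ingredients far from their best levels. For this extract, the ingredient known to fall behind is the nucleoside triphosphate (NTP) mix. Consumption of nucleotides and ATP's ability to keep proteins soluble may both contribute. Your wells will probably hold much less product than they do now, and magnesium alone is unlikely to rescue them.

The plan therefore needs one revision, because the NTP optimum rises with extract concentration. Supply NTPs separately, taking 1× as 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Compare 1×, 2× and 3× at both 18 and 75 mg/mL, since a dose that inhibits the former can help the latter. Adjust magnesium afterwards, as each 1× adds about 3.3 mM of nucleotide that binds it. Please also lower the stated aim: expect two to three times the NTPs to bring you back toward your present yield, with little gain beyond it.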